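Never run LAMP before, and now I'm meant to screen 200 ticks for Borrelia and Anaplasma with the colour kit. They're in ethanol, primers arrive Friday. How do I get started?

Start with controls and a pilot of about ten ticks, running Borrelia and Anaplasma in separate tubes. Before Friday, get positive control DNA for both, a tissue DNA column kit, filter tips and enough mix for about 800 reactions. Check that the primers cover your local species, and add a tick DNA assay to verify extraction.

Keep setup and amplification in separate areas, and never open finished tubes, because carryover causes persistent false positives.

- Record each tick's species, stage and site. Rinse in water and dry thoroughly, since ethanol inhibits the reaction.
- Cut or bead-beat each tick, digest with proteinase K at 56 °C for three hours or overnight, and column-purify. Elute in about 50 µL water, as buffer can suppress the colour change. Include a blank in each batch.
- Make a 10× primer mix in water with 16 µM each of FIP and BIP, 2 µM each of F3 and B3, and 4 µM of each loop primer. Freeze aliquots.
- For a typical 2× kit, combine 12.5 µL mix, 2.5 µL primers, 8 µL water and 2 µL DNA. Include positive and no-template controls every run.
- Incubate at 65 °C for 30 minutes unless your protocol specifies otherwise. Cool and photograph against white paper. With phenol red, yellow is positive, pink is negative and orange needs repeating. Anything yellow before heating is invalid.

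On Friday, test tenfold dilutions of each control, in water and in negative tick extract, and several blanks to establish sensitivity and a fixed reading time. Weak reactions can amplify yet stay pink, and in extract this may affect just one primer set. If either loses sensitivity, try longer incubation, provided blanks stay pink. Then run the pilot extracts with and without a low-level spike of control DNA. If spikes fail, which is likelier with engorged ticks, dilute 1:10.

Work through the rest in batches of about 24. Pools of five save reagents when prevalence is low, but Borrelia is often common enough in Ixodes to make individual testing better. Keep leftover DNA at −20 °C and confirm positives, plus a few negatives, by qPCR. If a target remains weak in tick extract, retest its negatives by qPCR or report them as unconfirmed.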